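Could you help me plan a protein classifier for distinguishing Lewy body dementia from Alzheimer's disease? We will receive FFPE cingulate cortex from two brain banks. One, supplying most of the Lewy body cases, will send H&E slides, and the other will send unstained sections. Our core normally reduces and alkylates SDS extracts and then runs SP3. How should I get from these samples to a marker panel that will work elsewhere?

Change the preparation before thinking about models. With your core's routine, H&E brain yields up to 80% less peptide and profiles sort by stain. Since stain tracks diagnosis in your collection, a classifier could score well by recognizing which slides were stained.

1. For every sample, bind the proteins to SP3 beads in acetonitrile and wash them first. Reduce with DTT, alkylate with iodoacetamide and digest afterward. This brings stained tissue to about unstained yield, with profiles that follow the donor.
2. Before using the cohort, have the core try both orders on split lysates from spare matched H&E and unstained sections. Ask for peptide yield from equal tissue amounts, as protein counts at equal load will hide the gap.
3. Spread diagnoses and banks across preparation batches, and randomize the injections.
4. Select markers within each cross-validation training fold, examine performance by bank, and reserve independent cases for the final test.

Send the core the revised order now, and train only on samples prepared that way.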